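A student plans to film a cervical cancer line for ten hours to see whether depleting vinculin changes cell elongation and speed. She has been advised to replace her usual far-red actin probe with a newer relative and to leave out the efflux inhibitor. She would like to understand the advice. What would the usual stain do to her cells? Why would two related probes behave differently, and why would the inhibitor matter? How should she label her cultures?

**1. What would the usual stain do?**

In live HeLa cells, the usual probe, SiR-actin, causes membrane blebbing and bright actin aggregates within six hours, even at 100 nM. At 500 nM it also slows migration. Adding the efflux inhibitor verapamil brings on aggregates and extensive blebbing as early as one hour, even in cells that are not dividing. She should assume that both her measurements are at risk. The newer probe, SiR-XActin, largely avoids these artefacts in HeLa cells, labels them more evenly and has no significant effect on their migration.

**2. Why do the probes differ, and why does the inhibitor matter?**

Cortical actin controls cell shape, and SiR-actin derives from jasplakinolide, a compound that stabilises actin filaments. SiR-XActin binds actin much more weakly, which may be why it disturbs cells less. Another possibility is that each bound molecule stabilises the filament less. The switch works under either explanation, although weak binding alone would not show that some other probe is safe.

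Verapamil inhibits the pumps that expel drugs from cells, and it is commonly added to improve faint labelling. Why it worsens blebbing is unsettled, but it does, and SiR-XActin labels HeLa cells well without it.

**3. How should she label her cultures?**

She should add SiR-XActin directly to the culture medium and omit verapamil. Routine staining and migration assays use 500 nM, while a long time-lapse such as hers calls for 1 µM. The cells then need about two hours under normal culture conditions. She should image with excitation near 652 nm, without washing, and include the probe in any fresh medium. Her control and vinculin-depleted wells should therefore both receive 1 µM SiR-XActin two hours before the first frame and stay in it for all ten hours.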